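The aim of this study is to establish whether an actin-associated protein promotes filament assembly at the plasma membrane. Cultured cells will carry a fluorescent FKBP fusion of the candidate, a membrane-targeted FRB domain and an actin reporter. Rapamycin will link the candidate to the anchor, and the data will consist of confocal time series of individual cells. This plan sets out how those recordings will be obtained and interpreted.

Delivery must be established before activity is scored. A candidate held on actin may hardly respond to rapamycin, giving a false negative, and extending exposure beyond 20 hours is toxic.

1. Free FKBP will be co-expressed in a separate color for a rapamycin-only pilot. Movement of both proteins will make depolymerization unnecessary. Movement of neither will prompt checks of the drug and anchor. Movement of free FKBP alone will trigger the release steps below.
2. Following a baseline recording, cells will be exposed simultaneously to 1 µM rapamycin and 500 nM latrunculin A. This is the decisive step, since disassembling actin lets the candidate diffuse to FRB.
3. Frames will be collected at least every minute for approximately 15–20 minutes. Washout will begin when micron-sized actin nodes and membrane recruitment are both visible. The nodes may persist for only about five minutes.
4. Cells will be washed three times in about three minutes with warm, latrunculin-free medium containing 1 µM rapamycin, and will remain in it.
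5. Acquisition will restart immediately to catch regrowth, which begins within two to three minutes, and will run for tens of minutes.
6. Parallel cultures will receive the pulse and washes with rapamycin omitted.
7. For both candidate and actin, mean intensity in the outer 1 µm will be divided by mean cytoplasmic intensity. Each region will also be plotted separately, since cytoplasmic loss alone inflates the ratio.

A positive result will require increased edge actin, with reduced central rebuilding, relative to controls. It will describe recovery rather than undisturbed cells, and any claim of direct polymerization will need further tests, such as an assembly-defective mutant. The conditions derive from one overexpressed formin in few cells and will be retuned by watching disassembly and recovery. Latrunculin is unlikely to free a candidate attached to other structures.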